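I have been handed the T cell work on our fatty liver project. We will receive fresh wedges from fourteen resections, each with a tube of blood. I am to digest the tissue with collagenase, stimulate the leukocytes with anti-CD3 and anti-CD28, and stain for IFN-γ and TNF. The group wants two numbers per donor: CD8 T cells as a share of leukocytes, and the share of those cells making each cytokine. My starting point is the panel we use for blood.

That panel dumps CD14, which I need to change first. Some liver CD8 T cells carry surface CD14, apparently picked up from myeloid cells, and they are especially strong cytokine producers. They typically make up a little under a tenth of the population but can approach half. A dump would lower both my numbers by a different amount in each donor.

I will give CD14 its own channel with little spillover spread, block Fc receptors and order an Fc-silenced recombinant antibody. The dump will hold CD19 and CD66b. HLA-DR, CD36, TLR2 and TLR4 are no use as replacements, since the same T cells carry them.

My gates will run through lymphocyte scatter, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive CD4-negative cells, keeping those with CD56. Scatter and CD3 will take care of monocytes. Only then will I plot CD14, drawing the boundary from a fluorescence-minus-one control.

Could I be looking at T cells stuck to monocytes? I will check that the positive events match other CD8 cells in size, CD45 and T-cell receptor staining, and image some if I can. The blood should show very few.

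I need the CD14-positive fraction, f, from a fresh aliquot, because culture with myeloid cells can raise it. With p and q as the cytokine-positive proportions in the positive and negative subsets, the total response is fp + (1 − f)q. A dump would lose fraction f of the cells and understate the response by f(p − q). I will report the total and both subsets, including unstimulated values, since subtraction hides constitutive production.

Labs disagree on how common these cells are, so the loss could prove small here. I will find out by measuring f in every donor, noting age, digestion method and any freezing.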